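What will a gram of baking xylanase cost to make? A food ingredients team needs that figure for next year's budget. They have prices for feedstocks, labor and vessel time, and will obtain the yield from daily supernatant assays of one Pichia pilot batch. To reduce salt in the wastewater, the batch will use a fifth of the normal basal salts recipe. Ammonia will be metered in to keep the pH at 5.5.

Most people would run the batch as written and divide spending by yield. But trace where that yield comes from. Ammonia enters only to neutralize acid, so one fifth of the recipe banks 350 ÷ 5 ≈ 70 mM ammonium, with no assured refill. Under these conditions, proteases can suddenly consume all the product before tomorrow's assay, sending the denominator toward zero.

Instead, charge the vessel with 5 g/L ammonium chloride at the outset, more than doubling the reserve, and cost that process. Evidence across proteins is sparse, so confirm with frequent ammonium readings and reducing gels.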